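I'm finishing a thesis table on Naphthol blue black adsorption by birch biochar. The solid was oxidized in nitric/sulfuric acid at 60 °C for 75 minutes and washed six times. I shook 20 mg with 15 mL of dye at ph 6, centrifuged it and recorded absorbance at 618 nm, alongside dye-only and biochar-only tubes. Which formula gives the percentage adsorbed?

Compare full spectra of your blank-subtracted supernatant and dye control before calculating anything. Biochar treated this harshly can release fragments after six washes, and these seemingly bind dye, moving its band about 35 nm to longer wavelengths. Blanking removes only their color, so adsorption would probably be overstated. Evidence is limited, so test your own batch.

If position and shape match within replicate scatter, and dye-spiked leachate matches your standards, divide the concentration decrease by the control concentration and multiply by 100. If the band shifts, enter "not quantifiable by this assay" and describe what you saw.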